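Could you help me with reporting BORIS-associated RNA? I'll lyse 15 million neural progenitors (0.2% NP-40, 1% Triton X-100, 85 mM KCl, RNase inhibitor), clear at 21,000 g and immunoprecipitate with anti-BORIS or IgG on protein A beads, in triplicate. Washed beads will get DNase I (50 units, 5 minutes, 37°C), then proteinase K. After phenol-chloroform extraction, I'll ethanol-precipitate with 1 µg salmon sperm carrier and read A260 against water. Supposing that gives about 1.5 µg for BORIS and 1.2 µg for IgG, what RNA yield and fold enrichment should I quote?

Absorbance at 260 nm counts DNA as well as RNA. The salmon sperm carrier is DNA, added after the DNase step, so it precipitates with the sample and is measured against a water blank that lacks it. Fully recovered, 1 µg would read as roughly 0.8–1 µg of RNA, depending on strandedness. That is most of both readings, and it pushes their apparent ratio of 1.25 towards one.

Subtraction cannot reliably repair this. Removing 1 µg leaves 0.5 and 0.2 µg, or 2.5-fold enrichment, whereas removing 0.8 µg leaves 0.7 and 0.4 µg, or 1.75-fold. The 0.3 µg difference might be BORIS-associated RNA, but only if recovery and contamination match between tubes. Residual phenol absorbs strongly near 270 nm, and a trace could account for a difference that small.

Neither an RNA yield nor a fold enrichment should be quoted from these readings. The carrier should be replaced with glycogen or linear acrylamide, and RNA measured with an RNA-selective fluorescent assay alongside a mock extraction. Existing samples could be treated again with DNase, column-purified and assayed the same way. The blank-corrected BORIS and IgG amounts would then give the specific yield by difference and the enrichment by ratio.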